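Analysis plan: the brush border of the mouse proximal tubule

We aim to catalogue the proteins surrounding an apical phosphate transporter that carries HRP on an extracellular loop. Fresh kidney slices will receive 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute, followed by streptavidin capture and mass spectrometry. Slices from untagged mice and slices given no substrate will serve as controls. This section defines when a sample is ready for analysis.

The usual criterion is strong biotinylation with blank controls, but labelling far from the transporter also needs enzyme and substrate. At 500 µM, the tubular basement membrane could take most of the label, probably because surplus radicals saturate nearby targets and diffuse onward.

We will therefore accept samples according to where their biotin lies. Slices will receive 500, 50, 40, 20 or 10 µM substrate, with timing and peroxide unchanged. We will co-stain transporter and biotin, image from lumen to basement membrane, and measure the separation of their peaks. For each cell we will calculate R = (brush border intensity − background) / (basement membrane intensity − background).

Proteomics will use a concentration that gives high R, coincident peaks and reproducibly detectable signal. If none qualifies, we will try quenching at 15 seconds. These starting values rest on limited imaging in fly tissue, so our own images will decide. Any switch to isolated tubules, or to a bait in another compartment, will require a fresh series.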